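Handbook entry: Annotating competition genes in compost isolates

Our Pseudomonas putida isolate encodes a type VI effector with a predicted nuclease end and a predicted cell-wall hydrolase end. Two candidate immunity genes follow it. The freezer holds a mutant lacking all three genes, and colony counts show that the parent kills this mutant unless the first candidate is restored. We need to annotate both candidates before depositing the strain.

1. Plan for two prey species. Kin can resist a delivered, working domain even without immunity, so their counts can hide an entire pair.

2. Express each domain in laboratory E. coli, sending the hydrolase to the periplasm and using the secretion domain alone as a control. This checks susceptibility, though not delivery.

3. Find the attacker's effectors by comparing wild-type and secretion-deficient secretomes. Delete them all, keeping immunity and structural genes, because their killing of E. coli would mask yours.

4. Confirm that Hcp is still secreted and killing matches a secretion-deficient mutant. Extra killing suggests an overlooked effector.

5. Supply an empty vector, the full effector, or either truncation with the whole secretion domain. Verify secretion and full-effector killing so that negative results are interpretable.

6. Give both prey neither, either, or both candidates to separate their contributions. Start with four attackers per prey for four hours on agar, and compare log counts within species.

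7. Pair each truncation with the only candidate that blocks it. If one kills neither species, try other prey or conditions, since E. coli can also resist.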